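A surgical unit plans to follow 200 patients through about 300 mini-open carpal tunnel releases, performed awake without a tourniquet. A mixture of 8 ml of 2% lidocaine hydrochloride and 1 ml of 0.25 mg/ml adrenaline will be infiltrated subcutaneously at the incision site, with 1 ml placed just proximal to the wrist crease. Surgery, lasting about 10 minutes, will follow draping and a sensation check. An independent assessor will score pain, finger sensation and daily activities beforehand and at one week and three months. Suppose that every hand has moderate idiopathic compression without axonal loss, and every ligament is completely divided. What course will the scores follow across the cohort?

Let's start with what is in the syringe. We have 160 mg of lidocaine and 0.25 mg of adrenaline in 9 ml, making the adrenaline about 1:36,000, nearly three times the usual 1:100,000. The lidocaine dose is comfortably within adult limits, although the adrenaline may cause brief palpitations or tremor, especially if both hands are injected together.

Could that concentration starve the fingers? To change our scores, it would have to cut off flow long enough to injure tissue in an appreciable share of hands. We are injecting under the skin of the palm and wrist, while the fingers have radial and ulnar supplies joined through the palmar arches. Vasoconstriction wears off over hours and rarely stops flow completely. We expect local blanching and perhaps a temporarily cool finger. Severe vascular disease would warrant caution, but lasting ischaemia should be very rare and would not shift this cohort. The anaesthetic numbness will likewise be gone well before our first assessment.

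Next we should ask whether the wound hides the benefit. At one week, incision tenderness and pain beside the cut ligament can limit gripping and household tasks. That is enough to make function lag, but it is unlikely to outweigh relief of night pain and tingling. Complete division removes the compression, and with no axonal loss we only need restored nerve perfusion and myelin repair, which take days to weeks.

So we expect pain and finger sensation to be clearly better in most hands at one week, with daily activities improving less and temporarily worse in some. By three months, all three scores should be substantially better than baseline, with most hands normal or nearly so. A minority will still have scar tenderness, pillar pain or mildly reduced grip.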